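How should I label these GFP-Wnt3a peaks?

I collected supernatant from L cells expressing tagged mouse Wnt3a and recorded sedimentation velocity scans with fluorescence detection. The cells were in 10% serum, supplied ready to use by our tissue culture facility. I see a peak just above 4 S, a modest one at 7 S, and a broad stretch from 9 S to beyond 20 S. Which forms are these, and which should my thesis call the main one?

Most people assume that serum makes afamin-bound Wnt3a dominant and write off everything faster as junk. Yet large assemblies contribute about half the signal even with intact afamin, and serum inactivated at 56 °C forms less of the afamin complex. Your main form is probably high-molecular-weight Wnt3a.

1. Above all, ask the facility whether it heats its serum. That would explain a modest 7 S peak.

2. Split an unheated lot before culture. Leave one portion alone, heat another, and heat a third and then add purified afamin. Condition medium with each, including nonexpressing controls. This measures the loss for your lot and heating time.

3. Spin at 42,000 rpm and 20 °C in low-fluorescence medium. Avoid detergent and concentration, since either can change assembly.

4. Fit c(s) and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ). Here η and ρ are the medium's measured viscosity and density, v̄ is partial specific volume, and w means water at 20 °C.

5. Label 4.2 S as albumin-associated background if the controls show it too. Hardly any monomer is expected. The afamin complex lies near 7.0 S, and the probable trimer near 9.6 S, an assignment resting partly on purified protein.

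6. Compare fractions of total area, because height understates broad regions. Give no masses for the faster species, which shift on dilution and may include serum components.

7. Confirm that afamin immunodepletion shrinks the 7 S peak and that added afamin rescues it after heating.

8. Measure reporter activity per background-subtracted GFP fluorescence. Expect little change on depletion, as the assemblies appear active.

9. Co-culture with cells secreting the Frizzled8 cysteine-rich domain or sFRP2. Signal should move to about 6.0 S or, less efficiently with sFRP2, 5.4 S. Inactive disulfide-linked oligomers respond poorly to Frizzled8.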